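Size-exclusion chromatography is meant to sort particles by bulk. With nanodiscs, which are patches of lipid inside a protein belt, it is also used to infer how many membrane proteins each carries. However, two-copy discs can elute where one-copy discs with a smaller belt do, probably because the added protein pushes out lipid.

The difficulty is general. When a gain in one component is balanced by a loss in another, overall size no longer reveals composition.

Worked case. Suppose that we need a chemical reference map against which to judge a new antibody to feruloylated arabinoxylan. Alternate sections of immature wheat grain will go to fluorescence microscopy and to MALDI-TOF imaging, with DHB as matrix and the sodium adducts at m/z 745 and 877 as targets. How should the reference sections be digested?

This plan also infers composition from a total, and different sets of parts with the same total will be read as one substance. Exchange a feruloyl group for a pentose and an acetyl, and an oligomer becomes just two daltons lighter. Its M+2 isotope then lies about 0.01 Da from the target. The map would show too much ferulate, and a good antibody might be rejected for disagreeing with it.

Nanodiscs can be inspected individually by electron microscopy, but here the practical course is to eliminate one contributor. Immature wheat arabinoxylan is so rich in acetyl groups that these isotopes conceal the feruloylated peaks unless acetylxylan esterase accompanies the xylanase. Choose one, such as a CE6 enzyme, and confirm that it spares a feruloylated standard. Desalt both enzymes into water, spray at 0.3 µL/mm² with xylanase at about 5 U/mL, and incubate for three hours at 40 °C in saturated humidity. Use the map only after the acetylated parents at 743 and 875 have disappeared.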